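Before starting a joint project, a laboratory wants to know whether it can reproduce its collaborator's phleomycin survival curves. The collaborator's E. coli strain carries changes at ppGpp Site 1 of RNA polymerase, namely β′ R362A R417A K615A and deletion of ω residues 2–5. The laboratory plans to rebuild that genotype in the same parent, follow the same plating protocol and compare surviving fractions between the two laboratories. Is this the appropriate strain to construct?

A surviving fraction S depends on genotype, dose and laboratory conditions. At a given dose, define the mutant's effect as

E = log S(parent) − log S(mutant).

The discrepancy between laboratories is then D = E(here) − E(there). With identical genotypes, D reflects handling and sampling error. With different alleles, it also contains the difference between those alleles.

That extra term would be large here. The collaborator's allele causes comparatively mild phleomycin sensitivity, whereas β′ K615A I619A D622A Q623A with intact ω nearly matches the absence of ppGpp. If E were meant to represent everything Site 1 contributes, the four-residue mutant would be the one to build, and any mild result would call for a binding measurement.

This laboratory, however, is asking whether one particular genotype behaves alike in two places. Changing the allele would spoil that comparison, and D can be interpreted whether or not the polymerase retains some binding.

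Rebuild the collaborator's genotype exactly, sequence both loci, and estimate D from independent cultures at matched doses that leave countable colonies.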